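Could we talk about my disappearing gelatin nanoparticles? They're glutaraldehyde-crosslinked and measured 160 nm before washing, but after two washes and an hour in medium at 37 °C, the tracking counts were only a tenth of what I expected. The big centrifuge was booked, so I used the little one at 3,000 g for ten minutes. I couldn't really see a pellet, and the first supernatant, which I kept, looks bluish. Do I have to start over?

Probably not. Your particles are very likely in that bluish supernatant, since 3,000 g for ten minutes barely pellets 160 nm gelatin, and small particles scatter blue.

1. Check the supernatant by DLS or tracking. Plenty of particles near 160 nm settles it.
2. Spin it at about 16,000 to 20,000 g for 20 to 30 minutes, in microcentrifuge tubes if necessary.
3. Resuspend gently and wash twice, keeping every supernatant. This fraction still holds the leftover glutaraldehyde, so quench with glycine first if you haven't already.

If the pellet won't redisperse, use dialysis or a 100 kDa centrifugal filter for the remainder. Then count before and after an hour in medium, alongside a medium blank. Only a drop there would make me suspect weak crosslinking or aggregation.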